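When two processes can deliver the same result, losing one may scarcely show. I have been reading about bacteria engineered to insert phosphoserine at a stop codon. In strains lacking the corresponding termination factor, an ordinary amino acid fills in when insertion fails, so plentiful full-length protein can be mostly unphosphorylated.

DNA binding offers something similar. Swapping thymine for uracil removes a methyl group that a protein may use, yet affinity can hold up, probably because the complex rearranges to recover the energy. Neither yield nor affinity reveals how it was achieved.

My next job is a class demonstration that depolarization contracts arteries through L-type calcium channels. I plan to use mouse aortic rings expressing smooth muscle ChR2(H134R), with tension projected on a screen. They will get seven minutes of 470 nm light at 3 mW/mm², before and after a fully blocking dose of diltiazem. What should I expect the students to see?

I am also proposing to remove one process and display only the product, which a stand-in could keep supplying. Tension is my protein yield, and L-type entry my phosphoserine or methyl contact. The stand-in is apparently calcium passing through ChR2. I should expect most of the contraction to persist, teaching the class that L-type channels are dispensable.

So bright light gives almost full force despite block, and I must remember that it alkalinizes the cells too. Fortunately, my stand-in depends on the lamp setting. Beforehand, I will record paired curves from 0.01 to 7 mW/mm², with and without 1 µM nifedipine. I will demonstrate where block is at least 95%, probably around 0.05 mW/mm², and scale the display for about a third of maximal force.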